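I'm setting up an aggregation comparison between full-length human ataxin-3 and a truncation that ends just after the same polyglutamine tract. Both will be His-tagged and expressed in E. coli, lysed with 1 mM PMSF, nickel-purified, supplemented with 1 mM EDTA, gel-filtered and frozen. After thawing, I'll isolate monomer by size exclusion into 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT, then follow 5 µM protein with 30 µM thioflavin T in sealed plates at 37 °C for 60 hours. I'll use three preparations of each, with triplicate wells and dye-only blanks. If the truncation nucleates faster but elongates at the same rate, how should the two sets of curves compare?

Let's put two clocks side by side, one for aggregation and one for damage to the protein. Sixty hours is about 200,000 seconds, and ataxin-3 has a flexible tail that a protease could clip, making full-length protein resemble the truncation. With an illustrative efficiency of 1,000 per molar per second, we would need around 1 nM active protease to cleave a fifth of it over the run. PMSF does not last, but its inhibition of susceptible enzymes is covalent, and we follow it with nickel purification, EDTA and two size separations. Carryover at that level is possible but unlikely to dominate, particularly early in the run when the lag is set. An endpoint gel would confirm this cheaply.

Next we ask what runs out. We have six dye molecules per protein, and fibrils generally bind less than one per subunit, so the dye should last. Sealing limits evaporation. Some DTT will oxidise, but it starts at 200 times the protein concentration in both samples. Monomer is what should become depleted, giving us the plateau.

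Now we draw the curves. Faster nucleation supplies growing ends sooner, so the truncation leaves the baseline first. The bulk slope reflects both the elongation rate per end and the number of ends. If fragmentation or secondary nucleation supplies most ends, faster primary nucleation mainly shifts the curve left. If primary nucleation supplies most of them, the curve also steepens. In that simple case, fourfold faster nucleation roughly halves the half-time.

We should therefore expect the truncation to show a shorter lag and an earlier half-time, with a similar or steeper normalised rise. If both reactions finish, they should convert similar molar amounts, although raw plateaus may differ because the fibrils bind dye differently. We should compare normalised timing, and a steeper rise would not by itself imply faster elongation.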